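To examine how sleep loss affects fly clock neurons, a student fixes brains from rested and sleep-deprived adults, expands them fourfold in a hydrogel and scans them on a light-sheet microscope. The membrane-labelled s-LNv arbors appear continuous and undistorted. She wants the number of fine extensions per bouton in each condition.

A gel enlarges only what remains after fixation. At best, therefore,

expanded count = living count − number lost.

For s-LNv boutons the last term is large, because fixation removes their many thin filopodia while leaving the arbor's form intact. One measurement cannot determine both unknowns, whatever the magnification.

She should eliminate that loss by dissecting fresh brains in saline and immediately imaging native fluorescence, unfixed, for counting. The living count may itself respond to membrane-targeted reporters and temperature, so both must match between conditions, as must circadian time.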